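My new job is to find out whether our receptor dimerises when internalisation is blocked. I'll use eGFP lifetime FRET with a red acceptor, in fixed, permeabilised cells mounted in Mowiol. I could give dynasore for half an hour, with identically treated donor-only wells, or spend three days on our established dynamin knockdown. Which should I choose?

The quick route puts a concentrated chemical into a specimen that I'll judge by its light. Any residue emitting at the label's wavelengths gets mistaken for label. Some flavonols make fluorescent parasites inside macrophages seem to survive treatment, probably because compound held by the cells glows despite washing.

Here the residue would be dynasore, which fluoresces broadly and can persist through fixation and rinsing into the mountant. It can pull apparent eGFP lifetime from about 2.0 to 0.7 ns, so I'd infer dimers that weren't there. Matching the donor wells won't rescue that, since dim cells get proportionally more of their photons from the drug.

I'll take the knockdown, confirm that internalisation stops, and put donor-only wells in each row. If we later want dynasore, it must first pass fully processed cell-free, untransfected and donor-only blanks, with a predicted bias well below the expected FRET. Either way, I'll look for acceptor anisotropy to drop together with lifetime, and treat a rise as a probable artefact.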